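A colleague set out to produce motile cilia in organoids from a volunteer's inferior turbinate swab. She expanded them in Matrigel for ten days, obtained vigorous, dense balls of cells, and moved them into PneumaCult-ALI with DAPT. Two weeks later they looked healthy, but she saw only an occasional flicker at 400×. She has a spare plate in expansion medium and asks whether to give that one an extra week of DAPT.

Those dense balls entered differentiation without lumens, which their inward-pointing cilia probably need. Address that before adding time in DAPT. Give the spare plate four days in Advanced DMEM/F-12 supplemented solely with HEPES, GlutaMAX and penicillin/streptomycin at 1% each, changing it halfway. Confirm that cavities have grown, then feed complete PneumaCult-ALI with 10 µM DAPT every second day. Dense beating should appear after another 6–10 days. The evidence is thin and not all labs agree, so switch one well directly and compare the share of organoids that beat.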